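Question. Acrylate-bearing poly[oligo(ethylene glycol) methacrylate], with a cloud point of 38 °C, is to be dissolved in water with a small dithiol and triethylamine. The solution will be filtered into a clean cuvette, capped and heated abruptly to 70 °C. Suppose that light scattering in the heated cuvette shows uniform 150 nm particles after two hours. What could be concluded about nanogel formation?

Model answer. Dust is an unlikely explanation, since the sample is filtered and capped. However, a permanent change is being inferred from a state that a reversible change also produces, which inflates apparent success. Drugged liver flukes, for example, may lie motionless and be counted dead while still alive.

Here collapse corresponds to stillness, and crosslinking to death. Only aggregation is established, and claiming nanogels would overstate it. Indeed, this aqueous route can give particles that redissolve when cooled, probably because little dithiol and amine enter them.

Cool the sample well below 38 °C: networks swell, while unbonded aggregates lose nearly all their scattering. To obtain lasting particles, dissolve polymer at 0.5 mg/mL in THF with one thiol per acrylate and catalytic amine. Drip this into three volumes of stirred 70 °C water, vented in a hood, hold for two hours, and repeat the cooling test.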